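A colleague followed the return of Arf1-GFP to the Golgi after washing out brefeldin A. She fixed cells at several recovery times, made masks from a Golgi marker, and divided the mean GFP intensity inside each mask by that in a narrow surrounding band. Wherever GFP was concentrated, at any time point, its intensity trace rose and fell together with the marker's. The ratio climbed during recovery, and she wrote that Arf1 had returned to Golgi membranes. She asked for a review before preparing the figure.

A quick ratio of this kind would give the wrong answer if the protein were collecting on vesicles just outside the mask. The arriving signal would then be counted in the surrounding band, raising the denominator and making recruitment look like depletion. With a trafficking GTPase that possibility deserves a moment's thought, and offset intensity peaks would be the reason to measure proximity instead.

Her traces settle the matter. At every time point, concentrated Arf1 follows the marker, so the mask contains the recruited protein and the band samples the cytoplasm around it. The ratio measures what she intended, and its rise supports her reading.

She should go ahead with the existing analysis. For the figure, she should keep the same background subtraction, threshold rule and band width throughout, average the cells within each independent experiment, and plot those means against recovery time. One representative trace would help readers see the distribution. I see no reason to add a neighborhood or distance analysis, and her conclusion can stand.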